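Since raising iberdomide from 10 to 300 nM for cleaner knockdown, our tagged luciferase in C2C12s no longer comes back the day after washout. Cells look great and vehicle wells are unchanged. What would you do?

I'd go back to 10 nM before adding washes. In mouse cells given 100 nM or more, a super-degron fusion can start returning three hours after washout and fall again by six, even with a second wash. The higher dose usually buys only a little extra knockdown. Carryover is a plausible but unproven cause, since only about 3% of 300 nM needs to remain to match your working dose.

Compare 1, 3, 10 and 30 nM, with 300 nM as a reference, reading before treatment and at 0, 3, 6, 24 and 48 hours after washout. Choose the lowest dose that gives acceptable clearance and whose later readings, relative to washed vehicle wells, hold near or above the three-hour value. Recovery may be incomplete even at 10 nM. Try a longer exposure before going higher.

If the signal still relapses, more washing may help. Wash three times with warm serum-containing medium, then change it again at 1, 3 and 6 hours. If these are myoblasts, try replating into a fresh plate. For myotubes, stick to gentle medium changes.

The quickest check for carryover is to transfer next-day medium from washed wells onto untreated reporter cells and read luciferase four to six hours later. A drop relative to medium from washed vehicle wells confirms it, and a small iberdomide dilution series alongside tells you roughly how much remains.

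If that medium is inactive, drug may still be retained inside the cells, or recovery from deeper depletion may just take longer, in which case the signal should climb steadily by 48 hours. If no dose gives both clean knockdown and timely recovery, use 10 nM for reversibility experiments and keep 300 nM for endpoint work.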